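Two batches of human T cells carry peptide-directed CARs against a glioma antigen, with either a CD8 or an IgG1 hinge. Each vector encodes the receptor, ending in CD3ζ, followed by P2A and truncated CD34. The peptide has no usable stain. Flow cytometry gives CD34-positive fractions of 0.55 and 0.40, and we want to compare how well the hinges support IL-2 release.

Correcting only for those fractions could misattribute absent receptor to hinge function. Let f be the CD34-positive fraction and r the CAR protein per transduced cell. Matching f assumes similar r, yet the two proteins accumulate separately, so r can approach zero in one construct alone.

On an anti-CD3ζ western blot, the unsaturated CAR band B, above endogenous 16 kDa CD3ζ, scales with N × f × r for N cells. The loading control L scales with N. Therefore r is roughly proportional to (B/L)/f. Blot first, and equalize CD34 fractions only if these values are comparable.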